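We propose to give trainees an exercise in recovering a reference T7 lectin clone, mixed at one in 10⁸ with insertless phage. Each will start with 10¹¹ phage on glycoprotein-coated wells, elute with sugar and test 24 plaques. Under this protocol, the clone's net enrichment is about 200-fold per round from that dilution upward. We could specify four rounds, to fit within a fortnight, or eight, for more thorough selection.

Review. A rare target and a short, fixed schedule made me pause, since deadlines suited to fast cases write off slow ones. T7 carbohydrate binders can gain only about 15-fold per round, in which case one in 10⁸ takes six or more rounds to reach 10%, and a competent trainee would seem to have failed at four.

That outcome needs a slowly enriching target, however, and this mixture contains none. The only binder gains 200-fold per round, amplification included. Four rounds multiply its odds by 1.6 × 10⁹, bringing it above 90% of the pool.

I recommend four rounds. Have trainees plate the fourth pool and run PCR on the 24 plaques as proposed, expecting most to carry the lectin insert.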